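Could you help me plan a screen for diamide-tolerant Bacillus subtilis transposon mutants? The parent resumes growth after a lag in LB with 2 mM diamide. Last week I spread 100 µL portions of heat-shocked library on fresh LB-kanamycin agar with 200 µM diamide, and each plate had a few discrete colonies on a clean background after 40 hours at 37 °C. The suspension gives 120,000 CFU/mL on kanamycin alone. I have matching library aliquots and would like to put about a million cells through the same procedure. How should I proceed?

Go ahead at 200 µM. Dose trouble arises when a concentration is carried from broth onto agar. A liquid culture probably clears diamide collectively, so it can recover from far more than a scattered cell can withstand. Your dose already gives clean, discrete colonies on agar with the library, pretreatment, antibiotic and inoculum you will use. It needs no further reduction or titration.

1. Calculate the plate count from cells screened = CFU/mL × mL per plate × number of plates. At 12,000 CFU per plate, you need 84 plates. Some cells are siblings, so the total is an upper bound on independent insertions.
2. Pour fresh plates as you did last week, protecting the diamide from heat and light.
3. Repeat the same heat shock and spread 100 µL per plate. Plate dilutions on kanamycin alone to record the actual input.
4. Incubate at 37 °C and pick at 16, 24 and 40 hours onto kanamycin plates without diamide. Stop then, since longer incubation risks spontaneous mutants. Multiply last week's yield per plate by 84 to anticipate the workload.
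5. Retest every pick by adding 10 µL of overnight culture to 200 µL of LB with 2 mM diamide. Keep starting densities consistent, include at least three parental wells per plate, and record the time to OD600 0.5 over 30 hours. Expect most picks to resemble the parent.
6. Shortlist those more than one standard deviation faster than the parental mean. Rank them by mutant time divided by parental time, smallest first.
7. Map the insertions, build clean deletions and test them at several doses, because rankings can shift and some effects will not survive rebuilding.

Confirmed strains can be called diamide-tolerant. Any claim about other oxidants or production performance needs its own test.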